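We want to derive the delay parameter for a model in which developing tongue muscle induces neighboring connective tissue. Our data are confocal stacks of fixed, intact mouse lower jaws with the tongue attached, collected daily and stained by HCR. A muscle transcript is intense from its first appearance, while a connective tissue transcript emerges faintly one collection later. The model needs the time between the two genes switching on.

The later transcript is also the fainter one, and it was measured in dense, intact tissue.

Suppose a transcript accumulates at rate r from onset T and becomes visible when efficiency e times abundance reaches threshold B. Then e × r × (t − T) = B, so detection occurs at t = T + B/(e × r).

The observed lag is therefore the true lag plus B/(e₂r₂) − B/(e₁r₁). A slowly accumulating second gene trails even when both start together. Efficiency varies between tissues, so bright staining elsewhere cannot validate a blank tongue, and extra probe need not restore detection.

Change the preparation before fitting. Freeze unfixed heads in OCT, cut serial 12–20 µm sections, fix them on the slide, and run HCR for both genes. Work backward through the apparently negative stages until sections are negative too, judging adjacent sections from several embryos against no-probe controls.

Use those dates, allowing for the collection interval. If they coincide, the delay is unresolved. This model is illustrative and the supporting evidence is narrow, so measure any shift yourself.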